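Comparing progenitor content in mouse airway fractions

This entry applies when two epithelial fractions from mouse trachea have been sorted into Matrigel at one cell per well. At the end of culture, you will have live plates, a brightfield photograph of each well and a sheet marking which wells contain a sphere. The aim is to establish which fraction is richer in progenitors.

A sphere is seen only when its clone grows large enough. A fraction that makes small clones can therefore seem poor in progenitors when it has just as many.

1. Keep the sphere scores and leave the plates unfixed, because the next assay needs living cells.
2. Digest the gel and dissociate each well separately, **including every well without a sphere**. This matters most, since overlooked clones are in those wells.
3. Transfer each harvest to its own adherent colony culture. Confirm that the conditions support both airway fractions, or you will introduce another bias.
4. Plate all of a small or invisible clone, so that scarce colony-forming cells are retained. Plate a recorded portion of a large one, so that colonies remain countable.
5. Divide wells yielding any epithelial colony by wells assayed. This gives frequency without requiring visibility.
6. Divide each positive clone's colony count by the portion plated. Report the median and distribution separately, because equally common progenitors can differ greatly in output.

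The evidence for this approach comes from mammary cells. Tabulate sphere scores against colony results to measure the undercount in each airway fraction.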